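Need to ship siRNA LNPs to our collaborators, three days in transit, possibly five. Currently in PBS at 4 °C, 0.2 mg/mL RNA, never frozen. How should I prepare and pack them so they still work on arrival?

Ship them liquid at 2 to 8 °C, as they are. Most siRNA LNPs tolerate five days refrigerated, whereas freezing in plain PBS can cause aggregation and loss of potency.

Nearly fill sterile, RNase-free screw-cap tubes to limit sloshing, and bag them with absorbent. Use a cold shipper rated for 120 hours, ideally with 5 °C phase-change packs, and keep anything frozen away from the tubes. Include a temperature logger, mark it "Do not freeze" and send it on Monday.

Measure size and RiboGreen encapsulation before dispatch, have your collaborators repeat both, and keep an aliquot for comparison.

If longer delays are likely, exchange into Tris buffer with 10% sucrose, freeze at −80 °C and ship on dry ice, but first confirm that a thawed test aliquot retains its size and knockdown.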